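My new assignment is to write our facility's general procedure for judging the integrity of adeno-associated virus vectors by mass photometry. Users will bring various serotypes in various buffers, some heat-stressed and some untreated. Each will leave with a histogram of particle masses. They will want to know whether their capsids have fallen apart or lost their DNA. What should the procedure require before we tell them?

I cannot let "light" automatically mean "broken." With full, unheated rAAV8 on bare glass in phosphate-buffered saline, a smear appears under 2 MDa even though ultracentrifugation sees no fragments. How far this extends to other vectors and conditions is unsettled, so everyone gets the same checks.

Every histogram must show negative masses, meaning particles lifting off the glass. Every report must give lift-offs as a fraction of all events in matching positive and negative capsid windows. A two-sided smear that follows this fraction and is missing from plain buffer stays unidentified unless ultracentrifugation finds smaller species.

I will forbid subtracting untreated from heated samples. In full rAAV8 containing the capsid proteins VP1 and VP2, heat suppresses the smear and can free real genomes. Distinct positive peaks, or samples with few lift-offs, will get nuclease and a mock digest.

For DNA loss, a higher percentage of empties is insufficient, because destroying full capsids also enriches existing empties. I will require paired digests plus either an internal counting standard or starting material independently shown to lack empties.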